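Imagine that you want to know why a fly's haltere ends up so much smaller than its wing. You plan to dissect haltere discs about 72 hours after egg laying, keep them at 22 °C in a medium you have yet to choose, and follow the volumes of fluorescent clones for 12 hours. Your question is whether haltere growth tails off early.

Now, it is tempting to take any recipe, wait for the curve to flatten, and announce a property of the haltere. But a disc that is doing poorly in its dish can give you that same curve.

Young wing discs offer a useful lead. Experience at the bench suggests that they fare better in long cultures with adenosine deaminase, while the hormone analogue methoprene makes no noticeable difference. That experience does not extend to halteres, so you will test it.

Take one batch of an established long-term disc medium, without methoprene, and divide it. One half gets the enzyme at 8.3 ng/ml, and the other gets vehicle. Share sibling discs between them, and do this on two days. Calculate hourly rates as ln(V₂/V₁)/(t₂ − t₁), and compare hours 8 to 12.

If both halves grow well, take your pick. If both stall, look at enzyme activity and dose, dissection, mounting, illumination and the base medium. And if the enzyme wins, keep it, and ask your haltere question in those cultures.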